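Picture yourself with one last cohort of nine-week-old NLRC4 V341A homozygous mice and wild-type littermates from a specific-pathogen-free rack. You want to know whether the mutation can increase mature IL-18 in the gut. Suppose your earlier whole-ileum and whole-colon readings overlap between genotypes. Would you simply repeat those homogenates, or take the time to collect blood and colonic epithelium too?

A normal mouse owes its baseline gut IL-18 to its microbes. Take them away and that baseline nearly vanishes, while these mutants show a mature excess. With microbes present, even littermates can look alike, and we don't know exactly why. So your overlap speaks only for that housing.

Serum IL-18 and epithelial precursor can separate the genotypes on your existing rack. If only they differ and you need the maturation answer, compare both genotypes germ-free and colonized, and interpret each housing separately. For this cohort, collect the blood and epithelium too.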